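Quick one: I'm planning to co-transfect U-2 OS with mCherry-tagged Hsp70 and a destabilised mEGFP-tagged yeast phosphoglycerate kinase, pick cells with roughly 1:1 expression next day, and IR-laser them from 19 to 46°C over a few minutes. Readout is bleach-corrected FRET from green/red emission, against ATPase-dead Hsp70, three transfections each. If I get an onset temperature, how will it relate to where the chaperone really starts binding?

The top of your ramp, 46°C, is hot enough to unfold destabilised PGK, so could it unfold the tags too? For that to create a false onset, their barrels would have to open within your range, but mEGFP and mCherry stay folded to roughly 70°C or beyond. A few minutes of this heating won't melt them. They do dim somewhat as they warm, by different amounts, but that gives a smooth slope in the green/red ratio, and your ATPase-dead cells carry the same tags through the same ramp.

So the temperature where the wild-type curve leaves its baseline and pulls away from the ATPase-dead curve should be a good estimate of where ATPase-dependent binding starts to rise in these cells. It marks the first detectable increase, so the very earliest binding will lie slightly below it. Expect it around the start of PGK's unfolding transition, probably a few degrees below the melting midpoint, as hydrophobic segments become exposed. Report the mean onset with its spread across your three transfections.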